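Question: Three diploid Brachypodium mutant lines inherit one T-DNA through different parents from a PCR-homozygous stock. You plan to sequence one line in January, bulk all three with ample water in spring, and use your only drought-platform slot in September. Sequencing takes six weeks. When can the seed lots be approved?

Model answer: The schedule lets an early test of one lineage release later material from three. Relatives can inherit different versions of a region while sharing its diagnostic marker, so approval in January would leave two lineages unexamined. A hidden variant affecting drought growth could be mistaken for a knockout effect, wasting the slot.

In Arabidopsis, lines with a common insertion can differ by a large adjacent duplication that PCR and routine growth fail to reveal, probably owing to a mixed stock. That justifies checking in Brachypodium, without showing that it happens there.

Approval should therefore follow direct checks of all three bulked lots. Submit seedlings for long reads by June, assemble each locus separately, and examine depth for several hundred kilobases on either side. Reserve August for breakpoint PCR on individuals if any region approaches 1.5 or 2 times the genome median, and release the lots once their structures are shown to agree.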